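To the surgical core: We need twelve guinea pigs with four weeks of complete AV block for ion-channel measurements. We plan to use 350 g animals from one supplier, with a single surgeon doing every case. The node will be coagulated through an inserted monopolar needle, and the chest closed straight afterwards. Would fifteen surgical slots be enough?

Reply: Variation between operators often upsets such estimates, but you have only one.

Your allowance also assumes that an electrode fired inside tissue will release cleanly. Heat can weld tissue to it, so that removal opens a wound. If that happens in these hearts, three spare animals could be gone in a morning.

In rats, energized needles can stick and cause lethal bleeding, although findings vary by laboratory. Lasting block is achievable there by resting a polished, blunt 0.8 mm tip between the fat pad and aorta, whereas a 2 mm tip usually injures the aorta fatally. For guinea pigs this is only a suspicion, so book a surface-ablation pilot first. Confirm the landmarks and clearance in a cadaver, and treat the rat setting, 20 W for 5 seconds in coagulation mode, as provisional. Examine any deaths for hemorrhage, then calculate your slots by dividing twelve by the fraction of all pilot animals still blocked at four weeks.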